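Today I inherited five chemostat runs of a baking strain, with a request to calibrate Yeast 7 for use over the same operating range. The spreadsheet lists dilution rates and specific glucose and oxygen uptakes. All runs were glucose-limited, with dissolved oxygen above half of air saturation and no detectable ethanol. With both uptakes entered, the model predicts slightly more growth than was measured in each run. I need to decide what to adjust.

Would fitting ATP maintenance hide a network error here? That is a risk when Yeast 7 overpredicts at high glucose-to-oxygen uptake ratios. In that regime, a loop through the unsupported mitochondrial aspartate transport reaction r_1117 inflates growth, probably by providing energy that respiration cannot. The sign would be good predictions for respiring cultures and an excess for fermenting ones.

These runs, however, all had ample oxygen and made no ethanol. Glucose alone limited growth, and the small excess appears throughout. Nothing here calls for tracing loops, so I will do the ordinary calibration.

I will keep r_1714 and r_1992 at the measured glucose and oxygen rates, entered as negative fluxes. For each trial value of ATP maintenance, I will maximize growth in all five runs and sum the squared differences from the dilution rates, which equal growth rates at steady state. I will take the value with the smallest sum, then inspect the slope and residuals. My handover will state that the calibration covers respiratory, glucose-limited growth.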